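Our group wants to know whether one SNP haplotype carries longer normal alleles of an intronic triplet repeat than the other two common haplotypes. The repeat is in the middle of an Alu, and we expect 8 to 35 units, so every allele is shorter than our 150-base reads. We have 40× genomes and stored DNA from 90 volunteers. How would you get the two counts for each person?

Sequence the repeat deeply as long-read amplicons in all 90 volunteers, and keep the genomes for assigning haplotypes. An allele can fit inside a read while very few reads actually cross it, especially with usable anchors in an Alu. Standard callers may disagree with amplicons in roughly two thirds of longer-allele carriers, though that may not generalize across loci. HipSTR tends to lose the longer allele, shrinking the very difference you seek. Those calls can look like good homozygotes, so retesting only doubtful ones will not work.

Place long-range PCR primers in unique flanks, check the products on a gel, and purify them. Around 3,000 nanopore reads through the repeat per person is a reasonable target. Use a single basecalling model, then TRGT with identical boundaries throughout. Look at the reads wherever a genotype contradicts the gel or haplotype, remembering that PCR favors shorter alleles.

Even deep nanopore data can be systematically offset. Confirm a subset covering your length range by capillary sizing before you present exact counts by haplotype.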